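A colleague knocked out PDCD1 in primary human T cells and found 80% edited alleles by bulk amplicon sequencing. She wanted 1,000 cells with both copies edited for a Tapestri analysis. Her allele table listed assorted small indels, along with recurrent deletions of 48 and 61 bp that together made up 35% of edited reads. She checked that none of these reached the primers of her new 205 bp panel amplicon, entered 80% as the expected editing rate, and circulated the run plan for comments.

The primer check was sensible, but it does not justify expecting 80%. Droplet single-cell sequencing can substantially under-report deletions longer than about 40 bp in a short amplicon, even with both primer sites intact. The shortened products may be recovered poorly, and an allele with few reads can fail the usual filters of ten reads and a 20% allele fraction. The plan needs five changes.

First, she should separate the bulk edited fraction, E = 0.80, from the share of edited reads with long deletions, L = 0.35.

Second, she should subtract those deletions from the amplicon. They leave 157 and 144 bp, and anything below roughly 170 bp is suspect. A longer amplicon whose reads still cover the cut is worth testing, although it is an unproven remedy.

Third, and most important, she should budget for a reported rate of E × (1 − L) = 52%, which is her small-indel frequency alone. That assumes missed alleles are scored as unedited. If they are excluded, the rate becomes E × (1 − L) / (1 − E × L), about 72%. She should use the lower figure, remembering that it forecasts detection and leaves true editing unchanged.

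Fourth, she should pilot both assays on one cell population and compare allele-level rates and indel-length histograms. A shortage confined to long deletions suggests assay bias. Raw junction reads, per-cell depth, and uncalled cells will help separate library loss from calling failure.

Fifth, she should divide her 1,000 cells by the pilot's biallelic fraction and by its genotyping rate to size the run. Zygosity calls need caution, because a cell missing one allele can be misclassified.

The evidence for this bias is thin, and bulk PCR has biases too, so these are planning estimates. If her pilot recovers both deletions, she can drop the discount.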